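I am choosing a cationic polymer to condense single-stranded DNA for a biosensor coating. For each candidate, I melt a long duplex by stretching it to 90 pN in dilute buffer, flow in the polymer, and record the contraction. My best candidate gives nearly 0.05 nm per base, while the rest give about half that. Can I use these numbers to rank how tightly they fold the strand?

Your ranking could reward a polymer for sticking two strands together even if it folds neither. Melting usually leaves the complement dangling from the tether. Once a binder couples it to the loaded strand, each carries half the force and retracts. Calculate x(90) − x(45), where x is bare single-strand extension at that force in piconewtons. It is about 0.05 nm per base, enough to cover every candidate. Whether your polymers really bridge strands needs testing, so remove the complement, repeat under identical conditions, confirm binding, and rank them on those single strands across several forces.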